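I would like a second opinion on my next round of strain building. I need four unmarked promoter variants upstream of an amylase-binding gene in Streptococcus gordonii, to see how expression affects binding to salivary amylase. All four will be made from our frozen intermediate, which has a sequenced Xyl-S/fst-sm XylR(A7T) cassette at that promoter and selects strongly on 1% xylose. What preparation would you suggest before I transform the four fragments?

Very little is needed. The time for extra work is when one of these cassettes enters a new strain or a new site, because good behavior in S. mutans does not guarantee good behavior elsewhere. At spxB in S. gordonii DL1, for instance, A7T suppresses unedited cells about a thousandfold and A7S hardly at all, although both are strong in S. mutans. A fresh insertion in untried surroundings therefore calls for sequencing and paired dilution plates.

You are starting from a frozen clone that already selects well. Cassette, host and locus all stay the same, and only the incoming fragment differs. A comparison of repressor alleles would add nothing.

Streak the intermediate from the freezer and grow it without xylose. Prepare competent cells, divide them among the four fragments and your usual no-DNA control, and allow the normal outgrowth. Plate on 1% (wt/vol) xylose, purify a few colonies from each transformation, and confirm cassette loss and the promoter sequence. Go ahead with all four in one batch, and take the confirmed strains into your binding assay.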